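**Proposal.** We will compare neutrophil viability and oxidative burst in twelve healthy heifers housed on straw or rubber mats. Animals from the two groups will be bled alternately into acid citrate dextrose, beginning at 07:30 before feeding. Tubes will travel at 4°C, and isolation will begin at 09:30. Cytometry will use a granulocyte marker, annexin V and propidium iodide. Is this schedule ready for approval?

**Review.** I looked closely at the transport, because living specimens can continue to deteriorate in the cold. Given enough time, the measurement reflects storage more than the source. Bovine neutrophils held chilled for six to twelve hours undergo substantial apoptosis, whichever of the usual anticoagulants, this one or EDTA, is used. That would make healthy heifers look impaired.

The oldest tube here, however, waits only two hours. For healthy heifer blood at 4°C, starting isolation within three hours is a supported working limit, and viability should be around 90%. The schedule meets that limit with an hour to spare. I recommend approval with the tubes, transport and start time as written.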